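Do two things that travel together have to be the same thing? On a sucrose gradient, dense clusters of the protein synuclein can sink to the same layer as its long fibrils, and be counted as fibrils. Spinning first in plain buffer tells them apart, because the clusters stay suspended.

On a pulsed-field gel, a large circular plasmid stays in the well until an enzyme opens it. It may then land on a linear plasmid of similar length, so two are scored as one. In both cases, a shared position conceals different structures.

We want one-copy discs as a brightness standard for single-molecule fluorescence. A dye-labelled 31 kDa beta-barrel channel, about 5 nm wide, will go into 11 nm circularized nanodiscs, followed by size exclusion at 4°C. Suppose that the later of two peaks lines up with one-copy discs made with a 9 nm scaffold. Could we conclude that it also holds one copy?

Position is again our only evidence, and unlike particles can share one. The 9 nm reference corresponds to the linear plasmid, and a compact two-copy disc to the circle that lands on it. We could adopt a standard that is too bright, and undercount everything measured against it.

With this channel, two-copy 11 nm discs elute after one-copy discs, at about the volume of one-copy 9 nm discs. The second barrel probably replaces lipid within a belt that cannot lengthen. Before choosing a standard, do the following.

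1. Collect the peaks separately, provisionally marking the later one as two-copy.
2. Count barrels in cryo-EM class averages from each peak and the reference.
3. Cross-check by calibrated gel densitometry, taking copy number as twice the molar ratio of channel to scaffold.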